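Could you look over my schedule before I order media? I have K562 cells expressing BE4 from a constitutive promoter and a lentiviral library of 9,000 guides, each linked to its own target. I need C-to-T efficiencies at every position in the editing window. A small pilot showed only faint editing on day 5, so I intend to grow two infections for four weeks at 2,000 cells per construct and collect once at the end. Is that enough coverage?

Your coverage is ample, but move the harvest forward. From about three weeks, measured editing can decline and replicates can disagree. The edits persist, but cells with little editor activity may outgrow edited ones, and coverage cannot prevent selection.

1. Make days 10, 14 and 17 your main collections for both infections. Add days 3, 6, 21 and 27, because support for this timing is limited and you need to see your own rise and fall.
2. Retain guides with at least 100 reads in every sample compared.
3. Plot mean C-to-T editing at positions 4–8 by day. Correlate the replicates at each position, and correlate the days.
4. Select consecutive days with near-maximal editing and good agreement. Drop later days once either falls, but keep them if both hold.
5. For each replicate, guide and position, sum edited reads and total reads over those days, then divide.
6. Compare replicates by correlation and mean squared difference before merging them.

Finally, sequence guides and targets together in an early sample to measure recombination. Report efficiency as edited reads / (total reads × correctly paired fraction).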